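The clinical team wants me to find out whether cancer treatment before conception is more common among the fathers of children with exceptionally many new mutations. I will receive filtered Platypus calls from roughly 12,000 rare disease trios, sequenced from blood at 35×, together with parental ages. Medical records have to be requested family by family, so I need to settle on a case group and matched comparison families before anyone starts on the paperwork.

Everything depends on who becomes a case. Taking the largest counts would mix two different groups. When most of a parent's blood cells lose the transmitted allele across a region, the child's inherited variants there are called de novo, hundreds at a time, despite standard filters. In data like mine I should expect that to explain roughly half of the extreme outliers. I would be comparing treatment histories for a group in which many children have no excess mutations at all.

Discarding every extreme count is no better, because most of the others are true hypermutation. I need to separate them.

1. I will regress counts on both parental ages, using a negative binomial model with an identity link. For N trios, I will flag high studentized residuals against a t distribution with N − 3 degrees of freedom at P < 0.05/N.
2. I will plot every flagged child's calls by position, looking for a pile-up on one chromosome.
3. Within each pile-up, I will calculate the heterozygous-to-homozygous genotype ratio for both parents. The telling combination is a drop in one parent with low-level alternate reads at the supposedly new sites. This catches deletions and copy-neutral events alike.
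4. Where the cluster and parental loss coincide, I will treat the calls as probably inherited and exclude the family from both cases and comparisons.
5. I will inspect reads and data quality for the other outliers and remove poor trios. Only then will I interpret phasing, allele fractions and signatures to see which excesses arose in the paternal germline.
6. I will refit without the excluded trios, since they distort the model and can hide a few real cases. Newly flagged children will get the same examination.

The records request will cover the clean outliers from that second fit, plus retained families with ordinary counts matched on parental ages.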